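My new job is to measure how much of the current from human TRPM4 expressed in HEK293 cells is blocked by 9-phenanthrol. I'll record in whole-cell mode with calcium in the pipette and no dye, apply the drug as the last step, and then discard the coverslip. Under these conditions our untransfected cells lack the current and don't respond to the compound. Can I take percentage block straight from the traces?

What would make me distrust a simple before-and-after comparison? I'd worry if the drug could move my readout independently of the channel. That is a real difficulty in SBFI sodium imaging, where 9-phenanthrol overlaps the dye's spectrum. It also fails to wash out fully, which would matter if I needed a recovery period or a later control response.

But I'm measuring current through an electrode, so the spectrum is irrelevant. Nothing follows the application, so I don't need the drug to leave. The untransfected cells tie the current to TRPM4 independently of the blocker, and they also cover the question of whether the compound produces a response without the channel. A knockdown would add little here.

I'll wait for a stable current, record in matched solvent, and then apply 9-phenanthrol until the trace settles, watching the seal and series resistance as always. Using leak-corrected currents at the same voltage, percentage block is 100 × (1 − current in drug ÷ current before drug). I'll calculate that for each cell and report it directly.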